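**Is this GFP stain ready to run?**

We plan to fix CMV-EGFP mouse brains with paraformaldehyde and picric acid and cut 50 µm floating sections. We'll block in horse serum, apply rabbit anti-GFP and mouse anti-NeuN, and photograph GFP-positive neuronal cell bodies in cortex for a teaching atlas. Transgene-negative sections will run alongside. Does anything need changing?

**Best answer**

You are relying on an antibody to reach its target in chemically crosslinked tissue. Crosslinks can cover binding sites, so that cells containing a protein look empty. That becomes a problem when the cells you care about are left too dim to see.

In this kind of brain it happens to astrocytes. They stain weakly for GFP, probably because of such masking, and need heat retrieval before anyone calls them negative.

Your subjects, however, are neurons, which routine staining labels strongly with this reporter and fixative. Run the protocol as written, set the background from your negative sections, and photograph the cells that carry both labels.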